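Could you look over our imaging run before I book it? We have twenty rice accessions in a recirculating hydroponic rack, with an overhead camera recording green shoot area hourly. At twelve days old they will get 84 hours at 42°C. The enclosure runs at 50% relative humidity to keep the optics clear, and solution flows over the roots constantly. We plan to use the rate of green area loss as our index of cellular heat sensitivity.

Book a second condition with near-saturated air, even if you need a heated camera window. Your present settings give a vapor pressure deficit of about 4.1 kPa. Shoots can lose water faster than even continuously bathed roots replace it, so your camera may mostly record rolling and drying. Humid air can keep more seedlings alive despite reducing evaporative cooling.

Start by piloting three and four days at both humidities to find exposures that separate the accessions. Then test every accession under both, in three independent runs of roughly 50 seedlings per group. Confirm the image scores against survival after ten days of recovery.

Use spare plants to measure leaf relative water content through at least 36 hours, because differences can take a day to emerge. Record leaf and reservoir temperatures as well. The humidity effect is poorly characterized across cultivars, and these measurements will show whether drying explains it in yours.

Finally, compare the gaps between accessions. Those that narrow near saturation implicate water retention, and those that persist are better evidence for the cellular differences you want.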